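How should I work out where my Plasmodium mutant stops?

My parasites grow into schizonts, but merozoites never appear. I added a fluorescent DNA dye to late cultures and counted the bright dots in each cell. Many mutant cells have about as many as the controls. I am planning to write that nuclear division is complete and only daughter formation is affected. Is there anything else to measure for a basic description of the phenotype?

That sentence could declare a division complete when it never happened. Chromosomes in Plasmodium move apart within the nuclear envelope, and the nucleus splits for the last time during segmentation. If just that split fails, you can see up to about two dots per nucleus. A sharper DNA image won't reveal which dots share an envelope.

The most useful addition is a count of nuclear bodies on Giemsa smears from the same cultures at the same time. Keep your existing count, but call it DNA foci. Score around 100 schizonts per stain and condition in three independent experiments, using identical bins. Choose a top bin that controls generally reach only through their final division, then compare mutant and control within each stain.

Also check DNA content by flow cytometry, and keep sampling after controls mature in case the mutant is merely late. Normal DNA content with many foci and few Giemsa nuclei suggests segregation without final division. If everything matches controls, your interpretation gains support. Giemsa can blur neighbouring nuclei together, so image the envelope before stating either conclusion as fact.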